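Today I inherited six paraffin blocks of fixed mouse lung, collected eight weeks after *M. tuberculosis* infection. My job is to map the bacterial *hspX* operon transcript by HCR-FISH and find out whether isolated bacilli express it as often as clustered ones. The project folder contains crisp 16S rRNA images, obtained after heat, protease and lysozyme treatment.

The natural first move is to reuse that recipe with extra lysozyme. But its substrate lies beneath capsule and mycolic acids, which would remain. Ribosomes are plentiful enough to show despite poor access, whereas *hspX* could look falsely silent.

I need to peel inward, so I'll obtain two recombinant mycolate esterases, trehalose dimycolate hydrolase and lysin B. Each 100 µL treatment gets 200 U SUPERase·In, with 37°C as my default.

After rehydration, I'll digest capsule with 1 µg/mL amylase and 1:1000 pullulanase (one hour). Next come 1% SDS (15 minutes, room temperature), 10 µg/mL proteinase K (10 minutes) and 30 U achromopeptidase (40 minutes). The mycolates get 0.2 M HCl (2.5 minutes), then 1 mg/mL hydrolase with 1.5 mg/mL lysin B (two hours). Now 10 mg/mL lysozyme (one hour) should reach peptidoglycan. Retrieval goes last (Tris-EDTA, 95°C, 15 minutes), followed by slow cooling, washing and prehybridization, with no postfix.

Success elsewhere has been uneven. I'll test spare sections for housekeeping *sigA* mRNA under both recipes before scoring any cell negative.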